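Put an adrenaline-like drug on cells overexpressing a supposedly uncoupled β2 receptor, and their calcium rises substantially. This happens although the mutant also reaches the cell surface poorly. Probably the cells make so much receptor, and amplify its signal so strongly, that the small working share is sufficient.

What travels beyond pharmacology is that losing most of an activity need not mean losing most of its effect. Now take a job in sugar metabolism.

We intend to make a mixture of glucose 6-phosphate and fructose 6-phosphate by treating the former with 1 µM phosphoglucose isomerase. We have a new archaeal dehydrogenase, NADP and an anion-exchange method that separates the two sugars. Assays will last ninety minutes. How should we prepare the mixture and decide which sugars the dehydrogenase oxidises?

Most of you would spin out the isomerase and count declining peaks. But whatever escapes the filter is our working share of receptor, and repeated turnover is our amplifier. If 1% escaped, with a kcat/Km of 100,000 per molar per second, a non-substrate below saturation could drain into the real substrate with a half-life as short as twelve minutes. We would credit the dehydrogenase with both sugars.

Those numbers are illustrative. Ultrafiltration can leave epimerase activity behind, but whether it leaves this isomerase needs testing. Give your filtrate extra glucose 6-phosphate, with no dehydrogenase, and look for new fructose 6-phosphate over ninety minutes. If it appears, change the removal method and test again. Also offer each pure sugar separately, checking that the dehydrogenase preparation doesn't itself interconvert them. Identify what is made, match it to NADPH formation, and accept a substrate only when interconversion cannot explain its product.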